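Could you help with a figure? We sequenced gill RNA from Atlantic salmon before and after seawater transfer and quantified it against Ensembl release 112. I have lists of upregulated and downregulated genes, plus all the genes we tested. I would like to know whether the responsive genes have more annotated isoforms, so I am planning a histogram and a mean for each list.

Quick means could understate isoform numbers, especially in your richest list. This annotation appears to stop at ten transcripts per gene, possibly through a technical cap, though that is unconfirmed. First tabulate counts in the unfiltered annotation and look for that abrupt ending. If it is there, label the last bin "10 or more" and report each list's share in it. Remove those genes from every list, background included, before averaging, and say that the means describe only genes below ten. Compare the lists by ranks both without those genes and with them tied highest, and report any disagreement.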